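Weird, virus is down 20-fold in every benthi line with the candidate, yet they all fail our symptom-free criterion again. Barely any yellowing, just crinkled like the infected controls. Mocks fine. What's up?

Most likely you have real partial resistance, and your symptom-free criterion is hiding it. A single gene can cut virus and yellowing while barely changing distortion. Crinkling may simply need less virus, though that's unproven. Healthy mocks argue against the transgene alone causing it.

Change the criterion to reproducibly less virus plus at least one reduced symptom in independent lines, and specify yellowing in advance. Next round, use about 12 plants per line and score yellowing, crinkling and height separately and blind each week for four weeks, since yellowing can come late. Compare each with infected controls by Mann-Whitney, correcting for multiple comparisons, and don't combine scores.

If the crinkling matters, I'd consider these in order:

- Residual virus is disturbing leaf development. Measure it separately in the apex and expanded leaves, since your 20-fold drop may not hold at the tip. If it doesn't, try homozygotes, stronger expressers or a promoter more active there.
- Resistance takes hold after the damage is done. Crinkled leaves never flatten, so tag the youngest leaf now and score only later growth for two weeks. Clean new leaves mean recovery, and you should score later.
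- The candidate triggers a defence response that distorts growth, especially if it's an immune receptor. Look for necrotic flecks, trypan blue staining and PR1 induction above infected controls. If so, compare expression levels across lines for one with less damage.

If you agroinoculate, include an empty vector mock and confirm with a bacteria-free method such as bombardment, since the candidate might just obstruct delivery.

I'd keep these lines and report reduced accumulation and chlorosis with persistent crinkling. If you need symptom-free plants, stack a second resistance or test in the crop, since benthi is unusually susceptible.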